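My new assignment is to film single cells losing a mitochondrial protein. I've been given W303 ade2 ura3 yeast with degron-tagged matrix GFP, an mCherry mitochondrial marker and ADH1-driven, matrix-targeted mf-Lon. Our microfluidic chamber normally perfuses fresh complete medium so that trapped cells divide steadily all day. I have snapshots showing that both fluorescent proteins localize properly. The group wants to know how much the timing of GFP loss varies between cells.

The feed is what decides this experiment. These cells degrade the tagged protein detectably only after adenine becomes limiting and growth slows, ADH1 promoter notwithstanding. Perfusion keeps replacing adenine, so even a recipe that runs out in a tube could leave me filming green mitochondria all day. I have to withdraw it deliberately.

First, I'll mix a base of 0.67% yeast nitrogen base without amino acids, leucine at 380 mg/L, the other standard amino acids and uracil at 76 mg/L each, and para-aminobenzoic acid at 7.6 mg/L. The growth version gets 2% glucose and 50 mg/L adenine. The induction version gets 1% glucose and no adenine.

Second, I'll shake cells in growth medium at 30°C to OD600 1.2–1.5 and image an uninduced sample.

Third, I'll wash them into induction medium at about OD600 3 and call that time zero. Some go into a chamber primed and fed with induction medium, while the rest stay shaking. I can't assume batch timing holds under flow, so I'll image that tube hourly as a check.

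Fourth, I'll film for at least four hours, expecting loss from around two to three. If the tube dims and the chamber doesn't, I'll examine the chamber conditions before blaming the strain.

Fifth, protease-free and degron-free cells need their own lanes with identical exposures, and another lane stays in high adenine. Untagged mitochondrial GFP brightens during induction, while filming bleaches it. I'll therefore divide each background-corrected trace by the protease-free average at the same time, and record when that ratio halves.

Sixth, I'll inspect my mitochondrial masks. Adenine-starved cells accumulate vacuolar pigment that shows in the mCherry channel, so I must exclude vacuoles. Adding adenine to clean up the picture would block the event I'm filming.

My report should say that these times run from adenine withdrawal. The mechanism is unknown, so the spread may partly reflect how quickly each cell uses up its reserves.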